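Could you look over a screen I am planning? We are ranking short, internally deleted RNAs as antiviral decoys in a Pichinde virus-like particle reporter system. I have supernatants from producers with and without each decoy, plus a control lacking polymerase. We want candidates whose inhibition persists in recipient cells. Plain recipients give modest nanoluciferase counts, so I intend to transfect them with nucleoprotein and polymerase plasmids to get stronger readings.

Rank the decoys on plain recipients, provided their control counts clearly exceed your no-polymerase background and decrease with supernatant dilution. Decoys probably compete for nucleoprotein and polymerase, so supplying more could make you discard good candidates.

Share each supernatant between plain and supplemented recipients, and calculate decoy signal over no-decoy signal separately for each. Keep candidates that score reproducibly below one in plain cells, even when they score near one with helpers. This masking is known from limited Tacaribe work, so retain both conditions until you know how Pichinde behaves.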